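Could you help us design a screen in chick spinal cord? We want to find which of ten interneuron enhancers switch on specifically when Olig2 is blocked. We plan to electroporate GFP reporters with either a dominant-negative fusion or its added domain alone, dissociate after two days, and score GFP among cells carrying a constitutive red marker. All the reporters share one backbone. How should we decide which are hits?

Uneven electroporation is the usual worry, but scoring only red cells largely takes care of it.

I would think harder about reading a specific response from a treatment that can alter the whole state of a developing cell. Many readouts may then shift together, and a control lacking the active part won't reproduce the shift. In chick retina, a Onecut1-Engrailed repressor fusion can raise even unrelated enhancers about 2- to 4-fold over the repressor alone, possibly through nonspecific activation or increased differentiation. Your fusion may or may not behave similarly, but if it does, significance alone would fill your list with false hits.

Include at least one enhancer from an unrelated spinal cell type, with neither the enhancer nor that cell type controlled by Olig2. Put it in your backbone and confirm countable signal at harvest. An enhancerless reporter can't substitute, since it may stay nearly silent either way. Run every reporter under both effectors, with about four embryos per condition in each of two experiments. Divide each candidate's fold change by the reference's, and call a hit only when the rise is significant and that ratio clearly exceeds 1 both times.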